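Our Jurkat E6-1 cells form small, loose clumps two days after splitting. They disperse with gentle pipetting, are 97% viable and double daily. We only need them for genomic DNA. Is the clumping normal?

Yes, that is normal. Jurkat E6-1 cells often grow in small, loose clusters, and easy dispersal, 97% viability and daily doubling all indicate a healthy culture. The clumping will not affect your genomic DNA.

Keep them between about 100,000 and 1 million cells per ml, and pipette gently before counting so that you do not underestimate the number. For extraction, spin 2 to 5 million cells at 300 g for five minutes and wash once in PBS. Expect roughly 5 to 10 µg of DNA per million cells.

Resuspend the pellet fully before adding lysis buffer, since a compact pellet turns into a viscous lump that lyses poorly. Spare pellets keep well at minus 80°C.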